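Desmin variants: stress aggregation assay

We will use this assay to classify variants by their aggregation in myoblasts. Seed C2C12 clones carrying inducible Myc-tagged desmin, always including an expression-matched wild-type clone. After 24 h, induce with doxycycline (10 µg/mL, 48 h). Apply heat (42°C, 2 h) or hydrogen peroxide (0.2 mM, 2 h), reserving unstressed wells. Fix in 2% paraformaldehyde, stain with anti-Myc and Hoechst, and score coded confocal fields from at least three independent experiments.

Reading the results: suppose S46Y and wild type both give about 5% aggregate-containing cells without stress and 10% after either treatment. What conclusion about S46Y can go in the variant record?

If the record wrongly described S46Y as behaving like wild type, the cause would have to be something that erased a real difference while leaving the controls looking normal. Doxycycline is a candidate because it is present in every well, including the unstressed ones. At 10 µg/mL, roughly 20 µM, it can affect mitochondrial translation and stress responses, and tetracyclines can interfere with the assembly of some amyloid proteins.

To change the conclusion, however, doxycycline would have to remove the variant's excess aggregation almost exactly, at baseline and under two different stresses, while still allowing both clones to double their aggregation. A general partial inhibition would lower both values and tend to preserve a difference. The rise from 5% to 10% shows that aggregates can form and be detected in its presence, with ample room for a higher score. Selective masking is possible, but nothing here makes it likely.

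Another concern is that Myc-tagged desmin assembles alongside the endogenous wild-type desmin of C2C12 cells, which could buffer a mild defect. Many desmin disease variants act dominantly, though, so a mixed network is a reasonable test, and matching expression removes the main dosage bias. This limits extrapolation to mature, mechanically loaded muscle without undermining the comparison in myoblasts.

The record can state that S46Y showed no detectable increase in aggregation over expression-matched wild type in C2C12 myoblasts under the conditions tested. Both gave about 5% aggregate-containing cells without stress and 10% after heat (42°C, 2 h) or hydrogen peroxide (0.2 mM, 2 h), so the doubling is not attributable to the variant. S46Y is wild-type-like in this assay, which does not by itself establish that it is clinically benign.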